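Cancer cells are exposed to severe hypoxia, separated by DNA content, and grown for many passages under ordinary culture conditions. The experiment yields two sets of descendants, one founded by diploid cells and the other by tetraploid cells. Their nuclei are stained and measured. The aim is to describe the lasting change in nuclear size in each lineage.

Most people would first divide the tetraploid lineage's median area, T, by the diploid lineage's median, D. To see what this measures, introduce U, the median of never-exposed diploids at the same passage:

log2(T/D) = log2(T/U) − log2(D/U).

The simple ratio captures the full enlargement only if D equals U. But both lineages descend from hypoxic cells, and consequences of that exposure can appear after sorting, possibly through delayed cytokinesis failure. If D rises toward T while U holds steady, the two terms cancel and a substantial change looks like none.

The terms must therefore be estimated separately. Sort both ploidies from exposed and unexposed cultures. Measure these and the parental line at the start, every few passages, and when used. Score each nucleus as log2(area/U), then report each group's median ratio and its share above the reference's 95th percentile.

Delayed enlargement has support from only one cell line. Test for it by following D and U through independent sorts, checking initial purity and later DNA content.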